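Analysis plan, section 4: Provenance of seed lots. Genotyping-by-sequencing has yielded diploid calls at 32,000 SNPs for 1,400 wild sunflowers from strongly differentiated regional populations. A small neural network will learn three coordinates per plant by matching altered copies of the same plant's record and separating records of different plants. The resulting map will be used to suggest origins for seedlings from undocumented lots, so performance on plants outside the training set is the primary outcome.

Copies will be altered chiefly by unflagged allele flips, because masking alone can multiply held-out error severalfold, even when made heavier. Each copy will receive a fresh per-marker flip probability, uniform on 0–0.99 and deliberately beyond realistic error rates. Selected homozygotes will become heterozygotes, and selected heterozygotes will become either homozygote with equal probability. Supplementary masking will follow at its own rate. Since the advantage is not established for this material, we will compare against masking alone across several random initializations, classifying withheld plants by their three nearest training neighbors.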